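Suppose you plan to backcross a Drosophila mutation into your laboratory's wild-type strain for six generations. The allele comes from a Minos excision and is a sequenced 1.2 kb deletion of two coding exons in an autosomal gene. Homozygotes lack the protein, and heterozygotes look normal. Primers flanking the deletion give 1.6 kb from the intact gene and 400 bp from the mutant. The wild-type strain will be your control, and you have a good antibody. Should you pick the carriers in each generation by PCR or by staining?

Most people would reach for PCR, and here they would be right.

Recall when a band can mislead you. A Minos excision line can lack detectable protein even though the element has left completely and sequencing finds no coding change. The PCR product reports only on the amplified stretch, so a normal-sized band does not show that the gene works. That matters when you are choosing an excision line as a control, or throwing lines away in a hunt for alleles. Before trusting such a control you check protein or phenotype, and you confirm any suspected mutant by complementation.

Now look at what this band has to tell you. The deletion is already sequenced, and its effect on the protein is known. The other chromosome comes from your wild-type strain, as does your control. You are asking only whether a fly inherited a known deletion, and that deletion lies between your primers. Staining would be a poor way to answer, because every carrier also has a working copy of the gene.

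So proceed as usual. First, cross the mutant to wild type and collect virgin daughters. Pass the allele through females, since male flies do not normally recombine. Second, mate the females individually to wild-type males in numbered vials. Third, once larvae appear, extract DNA from each mother and run the PCR beside a known heterozygote, wild type and a reaction without template. Fourth, keep the vials whose mothers give the 400 bp band. The longer band may be faint in carriers, because short products amplify more readily. Fifth, collect virgin daughters from those vials and repeat, setting up enough crosses to allow for only about half being carriers. Finally, after the sixth generation, establish a balanced stock and confirm the deletion with the same primers.

Pick your carriers by PCR.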